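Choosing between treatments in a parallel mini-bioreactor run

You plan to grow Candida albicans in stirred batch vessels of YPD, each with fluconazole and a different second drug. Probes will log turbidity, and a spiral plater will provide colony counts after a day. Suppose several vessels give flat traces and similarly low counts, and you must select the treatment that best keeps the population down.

These readings come too early to separate the treatments. In YPD, fluconazole with cyclosporin A matches fluconazole with brefeldin A at 24 h, yet the first culture is proliferating by 72 h while the second stays suppressed. Comparing initial slopes will not help, because a fast kill may either last or fade. A flat turbidity trace can also conceal many living cells. The fix is to run for three days and compare viable counts at the end.

1. Start replicate vessels at roughly 10⁵ CFU/ml, and include drug-free and single-drug controls.

2. Withdraw samples at 0, 24, 48 and 72 h regardless of the probe readings. A treatment that has regrown by 48 h can be rejected, but one that still looks good needs the last sample.

3. Wash the cells and plate them on agar without drugs. Cover a wide range of dilutions at late times. Also spread 100 µl undiluted, by hand if necessary, to bring the detection limit to 10 CFU/ml.

4. Compute net kill as log₁₀(starting CFU/ml) − log₁₀(72 h CFU/ml). The customary fungicidal cutoff is three logs. Replace any zero from the colony counter with the detection limit and report a bound, since an empty plate does not prove sterility.

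5. For vessels yielding colonies at the end, compute rebound as log₁₀(72 h CFU/ml) − log₁₀(lowest CFU/ml), and compare it with the spread between replicate vessels.

6. If a vessel rebounds, test its survivors and the parent strain side by side in fresh drugs, at the initial density and doses. If both are killed, drug loss or temporary adaptation is likely, so try redosing first. If only the parent is killed, suspect resistance or lasting adaptation and try a different second drug.

7. Record the doses and list 24 h killing separately. Select the treatment with the lowest 72 h count, carrying forward as equals any that are below detection.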